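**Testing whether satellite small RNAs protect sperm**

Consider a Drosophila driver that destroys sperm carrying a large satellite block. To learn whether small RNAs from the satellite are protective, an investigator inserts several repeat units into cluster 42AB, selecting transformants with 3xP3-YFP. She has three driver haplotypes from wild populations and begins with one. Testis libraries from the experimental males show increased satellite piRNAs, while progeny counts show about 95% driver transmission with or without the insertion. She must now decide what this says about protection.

Small RNA sequencing measures abundance, and an abundant RNA need not be active. A strong marker promoter within a cluster may alter transcript production or routing, so an insert can yield extra reads while its biological effect stays hidden. Larger crosses cannot expose this. The evidence comes from a single construct and site, with no established mechanism, and may not apply to euchromatic transgenes. Each cluster allele therefore needs its own check.

**Remove the marker before interpreting the null.** Build the allele with loxP sites around the marker, validate it, and expose it to Cre. Recover nonfluorescent chromosomes, segregate Cre away, and verify marker loss and insert retention by PCR. An allele lacking such sites must be edited or rebuilt.

**Repeat the comparison.** Assay parental, marked, and excised chromosomes in a uniform background, regarding the excised one as decisive. Sequence each genotype's small RNAs. Because host cluster output can dip, inspect it too, ideally against a marker-free empty insertion.

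**Account for survival.** Heterozygous females show no sperm killing, so their ratio of driver to non-driver progeny, w, estimates relative viability. For each of at least ten males per genotype, convert D driver and N non-driver progeny to D/(D + wN).

**Corroborate at the native locus.** Loss of Kipferl may increase satellite transcripts, but a rise in testis small RNAs is uncertain. It constitutes support only after replicated sequencing establishes that rise in the assayed genotype. Its effects on other repeats prevent it from standing alone.

**Vary the driver.** Test all three haplotypes, measuring RNA depletion against a non-driving control of equal repeat copy number. Haplotypes that deplete the RNAs are the likelier responders.

Suppression seen only after excision, and echoed by the native manipulation, indicates probable masking by the marker. An excised allele that raises the RNAs without suppressing drive justifies a negative conclusion only for the dose and haplotypes examined.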